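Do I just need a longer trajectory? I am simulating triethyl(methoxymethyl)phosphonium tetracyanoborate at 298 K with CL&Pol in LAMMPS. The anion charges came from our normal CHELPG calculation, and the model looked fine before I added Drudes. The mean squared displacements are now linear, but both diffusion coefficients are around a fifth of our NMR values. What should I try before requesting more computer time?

More sampling is unlikely to close that gap. CHELPG charges can make polarizable tetracyanoborate clump together, holding back both ions by about the factor you describe. Overlay your boron–boron radial distribution functions with and without Drudes, and look for extra close contacts.

Then repeat the run with only the anion charges changed:

1. Export the optimized anion's wavefunction and request atomic dipole moment corrected Hirshfeld (ADCH) analysis in Multiwfn.
2. Take the corrected values and symmetrize them so that q_B + 4q_C + 4q_N = −1. Leave them unscaled.
3. Put them in the nonpolarizable topology and regenerate the Drudes. Each core–Drude pair should carry its atom's ADCH charge.

For agreement with experiment, Lennard-Jones well-depth scaling must be restricted to cation–anion interactions. If your new liquid has low density and overshoots diffusion tenfold or more, search the pair_coeff lines for scaled like-ion terms.

Potential fitting may poorly constrain the buried boron and carbons, though that explanation is unproven. Few liquids support this remedy, so check density as well as your NMR values.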